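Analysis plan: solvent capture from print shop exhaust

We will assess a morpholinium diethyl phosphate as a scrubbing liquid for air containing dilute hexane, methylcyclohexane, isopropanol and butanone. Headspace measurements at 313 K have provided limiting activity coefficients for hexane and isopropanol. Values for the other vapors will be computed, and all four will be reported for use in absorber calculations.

Assign COSMO-RS levels by solute family: BP-SVP-AM1 for hydrocarbons, and BP-TZVPD-FINE for alcohols, ketones and any ethers added later. Although FINE suits those oxygenated compounds best, applying it throughout risks alkane coefficients roughly ten times too large. Inexpensive BP-SVP-AM1 should underestimate hydrocarbons yet come nearest, while BP-TZVP should undershoot further.

Because findings vary between laboratories, these assignments are provisional. We will run all three levels against our headspace values on an ion-pair basis, retaining for each family whichever minimizes the root mean square of ln(predicted/measured).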